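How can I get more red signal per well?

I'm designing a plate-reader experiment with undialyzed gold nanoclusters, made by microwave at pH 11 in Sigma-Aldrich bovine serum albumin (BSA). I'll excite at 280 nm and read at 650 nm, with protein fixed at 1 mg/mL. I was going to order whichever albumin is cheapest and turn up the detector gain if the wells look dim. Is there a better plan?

Improve the clusters first. Detector gain amplifies background along with signal, whereas a higher quantum yield gives you more red photons for the light absorbed, in a well just as in a cuvette.

Buying on price risks a substantial loss. In your synthesis, non-defatted ≥96% BSA produces clusters with roughly 30% lower quantum yield than non-defatted ≥98%. The latter is the right purchase for anyone who just wants to dissolve the powder and proceed.

Paying for fatty-acid-free protein does not by itself get you the best result. Its advantage comes when you add palmitic acid: six molecules per protein increase the yield by about a quarter over defatted BSA alone, making this the brightest of these options. Adding it before synthesis or immediately afterward is equally effective, so your microwave settings can stay as they are.

Since you cannot raise the concentration, order defatted ≥98% BSA. For every 40 mg, add 62 µL of palmitic acid dissolved at 15 mg/mL in ethanol. Keep the finished clusters at 4 °C, then dilute and plate them on day four.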